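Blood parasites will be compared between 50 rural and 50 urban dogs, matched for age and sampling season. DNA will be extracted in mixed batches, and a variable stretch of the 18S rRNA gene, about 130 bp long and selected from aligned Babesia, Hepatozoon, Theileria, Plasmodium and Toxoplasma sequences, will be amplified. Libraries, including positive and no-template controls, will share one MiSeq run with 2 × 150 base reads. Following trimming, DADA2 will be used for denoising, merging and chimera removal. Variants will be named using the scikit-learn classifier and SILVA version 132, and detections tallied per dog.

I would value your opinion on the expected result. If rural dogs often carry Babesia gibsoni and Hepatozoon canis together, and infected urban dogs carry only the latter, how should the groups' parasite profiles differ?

Let's follow a coinfected rural sample through the workflow. Both parasites are apicomplexans, and both genera were in the alignment used to choose the target, so we expect both to amplify. A 130 bp product is covered fully in each direction, and once we trim primers and any adapter read-through, merging should be straightforward.

Could one parasite hide the other? They compete for primers, and dog DNA may take some reads too. To erase the group difference, though, Babesia would have to fall below detection in most coinfected dogs. A hundred samples on one MiSeq run should give us roughly tens of thousands of reads each or more, enough to see a template making up one percent. We may miss a few very light infections, but losing the pattern is unlikely.

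Next, can we tell the two apart? Babesia and Hepatozoon are distant enough that a variable 18S stretch should separate them easily. Species names are less secure, because the fragment is short and SILVA's species labels are uneven. Some variants may stop at genus or a higher rank, but DADA2 still keeps them distinct, and we can compare those few sequences with verified references.

Finally, could rural Babesia reads leak into urban libraries? Index misassignment usually contributes well under one percent of reads. That matters if we count any single read as an infection, but a threshold informed by the controls should handle it, and mixed extraction batches keep contamination from tracking group.

So we should see the expected difference. Rural dogs will often show both Babesia gibsoni and Hepatozoon canis variants, with more coinfections and more parasite species per infected dog. Infected urban dogs will show Hepatozoon canis alone. We should tally species rather than variants, and the premise doesn't tell us which group has the higher Hepatozoon prevalence.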